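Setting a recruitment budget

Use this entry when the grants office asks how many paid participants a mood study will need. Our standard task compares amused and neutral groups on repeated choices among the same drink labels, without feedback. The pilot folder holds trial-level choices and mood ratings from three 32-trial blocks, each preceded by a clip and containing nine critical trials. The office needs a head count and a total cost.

1. Estimate the initial effect. Fit a mixed-effects logistic regression with group, block and their interaction, coding block one as zero. A pooled estimate can hide a steep decline in the effect on choices, even when every clip shifts ratings.

2. Fix the schedule before pricing it. Unless the choice effect is clearly stable, move all 27 critical trials into block one and preregister that contrast. Keeping equal thirds can double or triple the bill.

3. Calculate the head count. For 80% power at a two-sided 5% level, allow about 16 × (τ² + p(1−p)/27)/d² people per group. Here d is a cautious first-block difference in choice proportions, p is the mean proportion, and τ² is the variance of true proportions within groups.

4. If equal thirds must stay, divide that count by R², where R = (1 + λ + λ²)/3 and λ is the fraction retained per block. Retention is not well established, so try 0.45, 0.7 and your pilot's estimate.

5. Add both groups, allow for exclusions, and multiply by the session cost. Submit the schedule too, because the budget depends on it.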